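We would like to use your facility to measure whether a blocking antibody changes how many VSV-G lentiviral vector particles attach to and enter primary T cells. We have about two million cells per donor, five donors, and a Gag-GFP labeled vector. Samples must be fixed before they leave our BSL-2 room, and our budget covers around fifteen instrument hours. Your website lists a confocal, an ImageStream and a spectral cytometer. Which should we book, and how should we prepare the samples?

Book the ImageStream. It counts GFP spots and separates surface from internal signal in thousands of suspension cells. The spectral cytometer is faster but cannot locate the signal, while confocal resolves dim particles better but samples far fewer cells.

For each donor, compare blocking antibody with isotype control after binding for an hour at 4°C, and after adding vector directly at 37°C for 20 minutes, washing and incubating for about another hour with the same antibody. Score total spots as well as the internal fraction in the warm pair, since cold binding can miss an effect on stable attachment, though this may matter less for VSV-G. Add a no-vector sample. That gives five tubes of roughly 350,000 cells, with some left for single-color controls. Keep activation consistent, since resting T cells express little LDL receptor, which VSV-G uses.

Wash cold, stain with a fixable viability dye and a far-red surface marker such as CD45, and fix in 2 to 4% methanol-free formaldehyde for 20 minutes, or as your biosafety approval requires. Do not permeabilize. Bring cells in 25 to 30 µL PBS, protected from light, using low-binding tubes to limit losses.

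Spend two hours on a pilot with spare cells to confirm detection and find a dose giving a few countable spots per cell. Collecting 2,000 to 5,000 focused cells at 60x, allowing 20 minutes per tube, should take about eight more hours, leaving a reserve for confocal if spots are too dim.

Internal GFP includes particles still in endosomes, so if entry means fusion, add a BlaM-Vpr assay or confirm with transduction.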